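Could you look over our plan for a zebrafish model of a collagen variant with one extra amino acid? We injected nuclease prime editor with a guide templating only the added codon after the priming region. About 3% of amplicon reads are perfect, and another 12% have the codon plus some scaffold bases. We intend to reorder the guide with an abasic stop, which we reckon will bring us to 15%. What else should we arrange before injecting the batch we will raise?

Your forecast adds the scaffold-containing reads to the perfect ones, which assumes that preventing one product creates the other. In zebrafish embryos, an abasic stop suppresses scaffold copying without detectably increasing exact insertions. It does help in cultured human cells, and the reason for the difference is unknown. Budget on staying near 3% with that guide.

What your design lacks is homology beyond the codon. Without it, end joining must close the second junction and often does so inaccurately. A short arm probably aligns that junction by annealing, and typically gives several times the yield. I would proceed as follows.

1. Write out the PAM-containing strand and mark the cut. Take about 13 bases downstream for the arm and 10–13 upstream for priming.
2. Build a pegRNA whose scaffold is followed by the reverse complements of the downstream segment, the codon and the upstream segment, in that order. Resist lengthening it, as that can cost efficiency.
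3. Have it synthesised with protected ends and inject one-cell embryos, then keep them at 32°C. For a single codon, deliver the editor as mRNA, which inserts about as well as ribonucleoprotein and causes fewer indels.
4. Amplify and sequence the site from roughly ten embryos separately, alongside ten given your present guide. Tally perfect insertions, imperfect insertions, plain indels and unedited reads.
5. Decide what to raise from yield, which is perfect reads divided by the total. Record precision too, which is perfect reads divided by edited reads, but remember that it can improve while yield stands still.
6. Outcross the adults and sequence their progeny to establish transmission.

Few loci have been examined, so a small gain from the abasic stop cannot be excluded. Add it as a third pilot group if you want to check. Should collagen indels prove harmful to the injected fish, consider the nickase PE2, accepting that insertion will usually be less efficient.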